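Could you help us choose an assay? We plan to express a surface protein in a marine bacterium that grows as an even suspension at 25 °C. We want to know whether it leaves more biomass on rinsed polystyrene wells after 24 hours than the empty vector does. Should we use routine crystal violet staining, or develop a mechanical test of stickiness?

Use the stain. I did pause over judging a sticky protein by an assay that reports just one kind of sticking. Whenever a signal demands something beyond the property you care about, real positives can vanish. A protein that holds packed cells to each other, for instance, can be negative by crystal violet, because the cells must also grip the well.

But gripping the well is exactly what you are asking about. Cells that wash away are properly counted as unattached, so there is no additional hurdle.

Grow both strains alongside medium-only blanks, rinse identically, stain, dissolve the dye and read its absorbance. Compare at least three independent experiments, and report the result as attached biomass.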